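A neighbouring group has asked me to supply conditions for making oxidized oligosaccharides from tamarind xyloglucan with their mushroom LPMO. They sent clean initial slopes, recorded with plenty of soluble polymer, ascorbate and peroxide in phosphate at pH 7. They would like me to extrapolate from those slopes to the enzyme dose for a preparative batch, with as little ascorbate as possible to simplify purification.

Healthy slopes tell me little about the finish. For some LPMOs, phosphate leaves initial rates intact while bringing inactivation forward and making copper reduction some ten times slower. That slowdown hurts only when repeated reduction becomes the bottleneck, as it might with minimal ascorbate and dwindling polymer.

I cannot assume this enzyme behaves that way. I will compare phosphate with MOPS at equal pH for reduction by anaerobic stopped-flow fluorescence, for initial cleavage rate at the intended ascorbate level, and for total turnovers before inactivation. Dosing must satisfy both speed and lifetime.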